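To study how fear is learned socially, researchers let mice watch others receive a tone and a shock, then train the watchers themselves. In one common strain, watchers housed alone from the previous day learn less well than those left with companions. The reason is unknown.

Physiologists meet something similar in rat fat. The hormone angiotensin II turns down a fat-processing gene in abdominal tissue collected six hours after lights-on, but seems inactive in tissue collected at lights-on, probably because a relay protein is scarce. Neither experiment's uniform procedure wipes out what came before.

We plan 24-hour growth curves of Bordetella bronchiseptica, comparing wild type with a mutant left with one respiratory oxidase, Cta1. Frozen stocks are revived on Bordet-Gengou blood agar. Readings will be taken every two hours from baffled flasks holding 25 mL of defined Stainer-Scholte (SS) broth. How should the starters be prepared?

Once again the measurement is tightly specified, while the preceding period, whose effects may linger, is left open. The last plate is the bacterium's equivalent of housing or collection hour, and the wrong one makes an adequate oxidase look useless.

Which plate is wrong has to be learned from the organism itself. Cta1-only colonies from blood agar fail in SS broth, whereas those from SS agar grow about as fast as wild type, by no known mechanism. Give the mutant 72 hours on blood agar and wild type 48. Restreak both on SS agar with the broth's supplement at 37°C, raise at least three single-colony starters of each, and dilute them to an optical density of 0.1 at 600 nm.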